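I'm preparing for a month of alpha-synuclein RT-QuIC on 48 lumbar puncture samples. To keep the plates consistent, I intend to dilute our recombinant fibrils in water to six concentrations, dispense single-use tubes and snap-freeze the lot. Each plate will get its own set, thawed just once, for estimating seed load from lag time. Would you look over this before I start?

Your tubes get frozen after dilution in water. Even once can markedly hasten seeding, most at low concentrations, making unknowns read low. Further cycles add to this, whereas fibrils in cerebrospinal fluid (CSF) appear unaffected.

Aliquot the concentrate instead, and dilute it into seed-negative CSF each morning. Evidence is sparse, so compare zero, one and five cycles in both diluents yourself.

CSF itself promotes or suppresses seeding depending on the assay. Spike several donors' negative CSF equally, include a water comparison, and regard seed loads across donors as rough estimates.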